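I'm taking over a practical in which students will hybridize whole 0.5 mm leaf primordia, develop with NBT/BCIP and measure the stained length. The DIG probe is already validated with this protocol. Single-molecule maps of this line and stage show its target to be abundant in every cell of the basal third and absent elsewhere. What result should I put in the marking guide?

The students will be treating the end of a stain as the end of expression. That can go wrong when a pattern trails off into solitary cells that escape detection. SPCH is the case I remember: colour development can miss its outlying cells, probably through limited sensitivity, so its reach and its overlap with MUTE need mapping by tyramide fluorescence and confocal imaging.

But that error requires outlying cells, and this transcript has none. It fills one continuous block at high abundance and then stops, which is the kind of broad pattern that NBT/BCIP shows well.

I'll keep the colour reaction and the ordinary sense control. The guide will say to expect purple over roughly the basal third, with the remainder unstained.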